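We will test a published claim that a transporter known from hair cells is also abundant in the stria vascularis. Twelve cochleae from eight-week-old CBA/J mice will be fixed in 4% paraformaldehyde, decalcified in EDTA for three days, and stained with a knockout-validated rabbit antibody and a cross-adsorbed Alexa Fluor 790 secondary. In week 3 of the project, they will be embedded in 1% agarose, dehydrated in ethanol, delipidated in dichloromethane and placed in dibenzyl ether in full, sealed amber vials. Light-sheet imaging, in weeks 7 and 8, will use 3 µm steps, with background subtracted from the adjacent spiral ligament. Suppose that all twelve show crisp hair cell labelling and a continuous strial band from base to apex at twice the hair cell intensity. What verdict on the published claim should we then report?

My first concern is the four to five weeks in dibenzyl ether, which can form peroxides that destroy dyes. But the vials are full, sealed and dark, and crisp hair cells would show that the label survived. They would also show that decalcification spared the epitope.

That settles whether the wait removed signal, but could it have added any? The hair cells cannot tell me, because the stria is a different tissue, pigmented and full of vessels. Any glow peculiar to it would survive subtraction of the spiral ligament, owe nothing to antibody specificity, and appear in all twelve cochleae, since they share one history.

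That only shows that an artefact could pass unnoticed. I could not have predicted one, least of all in the usually quiet near infrared. Limited experimental evidence indicates that after more than one or two weeks in dibenzyl ether, the stria develops nonspecific fluorescence, especially at 790 nm, which can outshine real labelling. It is not seen in the first week, and its cause is unknown. Our samples would be well past that limit.

I would therefore report no verdict on the claim, since the band could be transporter, artefact or both. I would repeat with cochleae cleared just before their session and imaged within a week, alongside controls without primary antibody that spend exactly as long in the solvent. A band clearly above those controls would support strial expression.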